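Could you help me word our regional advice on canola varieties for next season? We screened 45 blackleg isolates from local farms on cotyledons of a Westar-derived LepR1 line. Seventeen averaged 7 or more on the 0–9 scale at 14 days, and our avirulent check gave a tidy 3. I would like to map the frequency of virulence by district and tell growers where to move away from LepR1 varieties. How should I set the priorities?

The usual route is to count every mean above about 6 as virulent and map the percentages, but on your line that could chart a breakdown that has not happened. A Westar-derived background can weaken the LepR1 response until an avirulent isolate scores 7 or 8, although the same gene in a better background would hold it to around 3 or 4. Your check does not exclude this. Some avirulent isolates stay low on a weak line while others climb.

I would work in this order.

1. List the seventeen as undetermined and hold the advice to switch. Any of them may be truly virulent, so do not reassure growers yet either.
2. Get a homozygous line with LepR1 alone in a background that expresses it strongly, such as a Topas introgression line. Confirm the seed's identity, since lots with the same name can differ. The retest on this line is what settles your question.
3. Calibrate it with several known avirulent isolates and one virulent isolate. Look for roughly 2–5 and over 8, respectively, and draw your cutoffs from what you see. Those guide values come from limited evidence and cannot convert your existing scores.
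4. Inoculate all seventeen onto that line and onto Topas itself. Rerun any that fail to exceed about 8 on Topas by 14 days.
5. Read around 32 lesions on eight seedlings per combination at 10 and 14 days. Look at the spread, because mixed lesions or delayed collapse point to weak expression. Simply reading your old line earlier would not be enough.
6. Count an isolate as virulent if it damages the validated line nearly as much as Topas. Count it as avirulent if it is clearly restricted there and Topas is fully diseased.

Then map confirmed virulence, showing unresolved isolates separately. Consult field disease records for LepR1 crops before ranking districts, because cotyledon reactions do not establish field performance.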